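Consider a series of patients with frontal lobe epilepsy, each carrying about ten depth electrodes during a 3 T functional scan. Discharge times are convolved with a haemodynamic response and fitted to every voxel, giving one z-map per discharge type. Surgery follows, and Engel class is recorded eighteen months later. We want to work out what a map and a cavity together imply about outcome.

A voxel's z-score reflects its response relative to noise. Contacts attenuate signal within roughly 2 cm, and they are placed where the focus is suspected. The crucial activation may therefore rank second. It follows that sparing the top peak need not mean sparing the focus, and equating them would mislabel successful operations.

Noise also affects rank, so first require a convincing maximum. Among positive clusters at z > 3.1 and cluster P < 0.01, the two highest peaks must satisfy 0.0813·z1 + 0.6135·(z1 − z2) > 1.

Now observe that "no significant cluster was resected" stays true however the clusters are ranked. Only this finding should suggest failure. Contrast it with "the top peak was resected", applying Fisher's exact test to Engel I–II versus III–IV. Even peak removal may leave a second focus.

Removing only a weaker cluster, or clipping the main cluster while missing its peak by under 2 cm, settles nothing. Both remain separate, indeterminate categories.

The mechanism is unproven and published experience is mixed. Test the reasoning by recalculating negative predictive value with those categories pooled.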